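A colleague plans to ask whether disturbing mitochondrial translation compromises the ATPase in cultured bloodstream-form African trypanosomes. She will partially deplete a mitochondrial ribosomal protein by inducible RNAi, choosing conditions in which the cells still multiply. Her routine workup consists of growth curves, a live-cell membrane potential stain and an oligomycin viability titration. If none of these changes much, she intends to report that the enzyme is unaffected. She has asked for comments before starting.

Growth, staining and oligomycin sensitivity are the standard checks, but all three can look reassuring in cells that have lost much of their ATPase. After strong knockdown of the structural subunit Tb1 or OSCP, bloodstream cells grow and stain normally, and the oligomycin IC50 falls only about twofold. The IC50 of carboxyatractyloside, which inhibits the mitochondrial ADP/ATP carrier, falls tenfold or more.

A translation defect may or may not give that same wide separation, so she should add carboxyatractyloside while retaining oligomycin. After four days of induction, she should titrate both on induced and uninduced cells, covering 0.98 to 4000 µM carboxyatractyloside and 9.78 to 5000 ng/ml oligomycin. Each shift is the uninduced IC50 divided by the induced IC50. Parental cells with and without inducer will show the background scatter.

Structural-subunit knockdowns also lose about half their carrier, so she should blot for that protein. I recommend going ahead with both drugs, and withholding any verdict on the enzyme, even after negative plates, until blue native immunoblots show whether FoF1 monomers and dimers have declined.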